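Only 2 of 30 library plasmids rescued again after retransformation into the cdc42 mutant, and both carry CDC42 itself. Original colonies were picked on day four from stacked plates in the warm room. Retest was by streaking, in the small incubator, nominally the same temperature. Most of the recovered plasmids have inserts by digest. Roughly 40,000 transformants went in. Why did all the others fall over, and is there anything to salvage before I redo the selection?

Most likely the original selection was too permissive. Stacked plates warm slowly and warm rooms often run cool, so by day four you can get background colonies carrying irrelevant plasmids. Inserts don't argue against this, since most library clones have one. Recovering CDC42 twice shows that the library and retest basically work.

Chromosomal revertants or suppressors are the next candidate. It's also possible that your retest was hotter and rejected real, weak suppressors, or that some colonies held several plasmids and you recovered a passenger. I'd spend a week on salvage:

1. Measure the temperature in both places with the same thermometer, including the middle of a stack.
2. Spot dilutions of the 28 retransformants beside empty vector and CDC42 at 30, 32, 34, 35.5 and 37°C. Keep anything that reproducibly beats the vector, since dosage suppressors often work only near the mutant's limit.
3. Test the original yeast isolates alongside, if you kept them. Those that now fail at every temperature that stops the vector control were background.
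4. Cure the ones that still grow, using 5-FOA if the vector is URA3. Continued growth at high temperature means a chromosomal change. If growth depends on the plasmid, recover it again and test five or six E. coli clones, after ruling out CDC42 by PCR across the vector junction or end sequencing.

For the new selection, use the lowest temperature at which empty-vector transformants reliably fail at your actual plating density. Start from a single colony checked for temperature sensitivity, allow overnight recovery at 25°C, then shift plates in a single layer in the incubator you'll use for retesting. Run vector-only plates in parallel, mark colonies daily, and test plasmid dependence before recovering DNA.

For a typical genomic library, 40,000 transformants is reasonable coverage, so fix the conditions before scaling up. If you again get only CDC42, try another allele or a galactose-driven overexpression library, and move to a high-copy library if yours is CEN.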